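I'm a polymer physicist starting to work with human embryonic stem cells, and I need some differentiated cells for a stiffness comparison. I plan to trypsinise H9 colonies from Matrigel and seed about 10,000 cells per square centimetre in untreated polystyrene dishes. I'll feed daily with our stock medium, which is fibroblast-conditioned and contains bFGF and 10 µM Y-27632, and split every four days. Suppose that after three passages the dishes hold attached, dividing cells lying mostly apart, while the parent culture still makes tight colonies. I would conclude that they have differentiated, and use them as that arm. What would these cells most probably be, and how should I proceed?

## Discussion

Your evidence for differentiation would be that the cells lie apart, so I would first ask whether anything else could produce that appearance. Y-27632 inhibits ROCK and lowers myosin contractility. It lets dissociated human embryonic stem cells survive, encourages spreading, and can loosen the contacts that make colonies compact. You have also trypsinised the cells, seeded them sparsely and changed their substrate. The parent keeps its Matrigel and established neighbours, so its tight colonies say little about identity, even if it receives the same medium.

Is anything driving differentiation? Losing Matrigel might, but conditioned medium carries secreted matrix proteins that can adsorb to plastic and provide attachment. That medium plus bFGF is also precisely what is used to maintain pluripotency. Leftover fibroblasts are unlikely if the medium was filtered and the parent is feeder-free. Culture-adapted variants can be selected by single-cell passaging, but three passages is short, and such variants generally retain pluripotency markers anyway.

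These cells would therefore most probably be largely undifferentiated H9 cells growing in a dispersed form, perhaps with a differentiated minority. I consider that likely, though shape cannot settle it. You could still measure a convincing stiffness difference, because substrate, spreading and cell contacts all affect mechanics, and you might wrongly attribute it to differentiation.

I would not use them as that arm. Instead, differentiate cells on Matrigel in unconditioned medium without bFGF, adding BMP4 or retinoic acid for about a week. Confirm by staining that OCT4 and NANOG are lost relative to the parent. Then measure both arms on the same coating at comparable density, with Y-27632 withdrawn from both for at least a day, since the drug itself softens cells.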